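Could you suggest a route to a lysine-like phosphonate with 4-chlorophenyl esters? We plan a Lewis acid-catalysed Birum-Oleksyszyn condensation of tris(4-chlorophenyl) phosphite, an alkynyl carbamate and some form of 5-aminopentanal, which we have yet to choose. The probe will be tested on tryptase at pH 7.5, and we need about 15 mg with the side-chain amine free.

Start with the fact that your aldehyde carries its own nucleophile, within easy reach, into an acidic mixture. Protection that holds in the bottle may fail beside a catalyst, and even partial unmasking can let such a chain curl up and react with itself.

Mono-Boc aminopentanal does cyclise. Adding a second Boc still gives condensation yields of 5% or less, possibly because the Lewis acid takes it off again. I would expect the same trouble with your ester, and you might wrongly blame the chlorine substituents.

Use 5-azidopentanal instead. It gives about 60–70% in the few established lysine condensations and tolerates an alkynyl carbamate. Your phosphite is an extrapolation, and the catalyst must suit it, so screen small batches for 16 hours at room temperature. Try copper(II) triflate in dichloromethane, which suits the phenyl ester, and boron trifluoride etherate in acetonitrile, which suits the 4-acetamidophenyl ester. Exclude reductants, shield the potentially explosive azide and never distil it. Reduce the product with polymer-supported triphenylphosphine in THF, with water, for about 72 hours. Then confirm by NMR and mass spectrometry that the alkyne and both aryl esters remain.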